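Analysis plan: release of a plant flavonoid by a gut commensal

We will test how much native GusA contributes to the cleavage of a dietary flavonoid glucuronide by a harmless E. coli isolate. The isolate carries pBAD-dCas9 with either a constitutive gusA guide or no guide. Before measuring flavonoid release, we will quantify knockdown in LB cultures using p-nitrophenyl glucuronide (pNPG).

The dCas9 inducer is a sugar, and the target is a carbon-utilization gene. Arabinose at 0.2% can itself suppress GusA, removing range that matched controls cannot restore. We will therefore omit it, since pBAD leak alone can give roughly 100-fold knockdown.

Leakiness in this isolate is unknown. We will grow both strains with 1 mM pNPG, then compare OD-normalized hydrolysis rates in washed, permeabilized cells. The guide should bring activity near that of no-guide cells grown without pNPG. Only otherwise will we titrate arabinose from very low doses, keeping those that preserve control activity.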